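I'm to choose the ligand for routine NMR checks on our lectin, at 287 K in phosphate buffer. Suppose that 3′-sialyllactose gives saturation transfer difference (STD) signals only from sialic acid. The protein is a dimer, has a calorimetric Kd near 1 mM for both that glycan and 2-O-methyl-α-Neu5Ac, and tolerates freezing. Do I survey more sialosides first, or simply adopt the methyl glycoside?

I'd be dropping residues that give no signal, which is risky when signalling takes more than participating. Foamy virus reporters miss infected cells that way, because they also need a viral activator to be working. STD needs suitably placed protons, so galactose could be silent and still hold the ligand in place.

For that to mislead me, though, removing galactose would have to cost appreciable affinity. The matching Kd values say that it doesn't, and calorimetry is indifferent to where the protons sit. Here the plain reading of the spectrum is right, and sialic acid suffices. I'll adopt the glycoside at 2 mM, which should fill about two thirds of the sites, with 40 µM protein and 2 s saturation.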